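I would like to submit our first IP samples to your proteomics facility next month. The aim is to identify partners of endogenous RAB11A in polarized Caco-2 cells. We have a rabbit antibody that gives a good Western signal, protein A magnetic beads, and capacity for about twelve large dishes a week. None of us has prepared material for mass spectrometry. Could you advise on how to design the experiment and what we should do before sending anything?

Start with a small pilot, because a good Western antibody may not capture native RAB11A.

1. Grow cells consistently, usually for 14 to 21 days after confluence, so seed now. Use filters if you need basolateral access, and confirm polarity.

2. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM magnesium chloride and 0.5% NP-40 with EDTA-free inhibitors. Magnesium preserves nucleotide binding.

3. Try 2 to 5 µg of antibody per milligram of lysate for two hours at 4 °C. Blot input, unbound and eluate for RAB11A and a partner such as RAB11FIP1. Use a conformation-specific secondary, since RAB11A runs beside the light chain. Also probe input, IgG and IP lanes on a duplicate membrane with a RAB11B-selective antibody, since yours could capture this close paralog and its partners even if it looks specific on Westerns.

4. Once you see clear depletion and partner recovery, prepare four independent replicates, splitting each between antibody and matched rabbit IgG. Allow 2 to 3 mg per IP, roughly two or three dishes per replicate. RAB11A knockout cells are an even better control. If RAB11B still comes down from those, change antibody or report the partners as RAB11-associated, with the isoform unresolved.

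5. Wash three times in lysis buffer and three times without detergent, changing tubes for the last wash. Use gloves and fresh solutions to limit keratin.

6. Send us the pilot blots before scaling up, so we can agree on submission, typically as drained, frozen beads.

If partners are lost, try mild DSP crosslinking. If bait recovery is poor, change antibody or tag the endogenous N terminus, as the C terminus is prenylated.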